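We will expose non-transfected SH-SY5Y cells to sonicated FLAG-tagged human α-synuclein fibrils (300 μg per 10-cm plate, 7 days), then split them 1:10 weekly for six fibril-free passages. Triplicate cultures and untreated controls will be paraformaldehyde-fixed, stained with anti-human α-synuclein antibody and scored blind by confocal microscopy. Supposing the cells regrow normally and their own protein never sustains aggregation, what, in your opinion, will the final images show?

The straightforward expectation is that the final images will look like the untreated controls. Cells should carry fibril-derived puncta just after exposure, but without sustained recruitment of their own α-synuclein, nothing replaces that material as they divide.

The antibody recognises both added and cellular protein, so could leftover fibrils still look like persistent aggregates? Enough would have to survive six 1:10 splits, which together give a millionfold dilution. Even with no washing losses or degradation, 300 μg would fall to 0.3 ng per plate. Across roughly ten million cells, that is on the order of a thousand molecules per cell, equivalent to a few short fibril fragments. This is a very generous ceiling, because much of the input leaves with the medium and washes, and internalised material faces six weeks of degradation. An undivided clump might survive as a rare speck, but there would be far too little to produce inclusions across the culture. The shared antibody recognition matters in the early passages and is negligible by the sixth.

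The straightforward expectation therefore holds. All three treated cultures should show the faint, largely diffuse endogenous staining typical of non-transfected SH-SY5Y cells, with essentially no bright inclusions and blind aggregate scores at or near the control background.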